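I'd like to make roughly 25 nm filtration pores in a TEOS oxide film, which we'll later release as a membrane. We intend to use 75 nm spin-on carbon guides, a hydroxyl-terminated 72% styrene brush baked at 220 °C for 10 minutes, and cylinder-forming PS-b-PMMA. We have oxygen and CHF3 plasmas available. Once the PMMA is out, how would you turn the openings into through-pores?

Before picking times, notice that the sides and bottoms of your guides start as different surfaces. Passing both through one coating step may leave them attracting opposite things. You might hope that a bottom which attracts the sacrificial block would pull the channel all the way down. But chains can satisfy it by carpeting it, leaving their permanent blocks as a barrier between carpet and channel.

Your brush can make the carbon prefer PS while the oxide goes on preferring PMMA. It may graft less well there, though that hasn't been established. Going directly to CHF3, or clearing only a brush's worth first, risks blind pores that you would discover only when the finished membrane passed nothing.

Design the etch around a PS plug tens of nanometers thick, lying over a separate PMMA floor layer. Take a TEM cross-section after development to get the total polymer thickness in your own guides. Etch with directional oxygen for that thickness divided by the in-hole rate, add overetch, and verify that the surviving mask will last through your oxide. Only then switch to CHF3. A thick plug needn't cost you the small diameter, but strip a test piece and confirm pore width and full penetration before releasing any membranes.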